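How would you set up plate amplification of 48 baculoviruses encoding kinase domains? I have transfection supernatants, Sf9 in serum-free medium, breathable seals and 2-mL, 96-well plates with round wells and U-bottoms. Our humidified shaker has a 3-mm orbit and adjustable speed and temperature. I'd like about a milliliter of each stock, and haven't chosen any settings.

Bear in mind that what you suspend on the first day will be bigger by the third. Whenever particles grow during a process, they sink increasingly fast, so the mixing has to suit their final size. Sf9 swell once infected. If you tune the shaker on healthy cells, or pick 800-1,000 rpm to spare them shear, they will later settle, and inconsistent stocks may make good constructs look bad.

Use 1,200 rpm from the outset, and don't ease off after infection. The figure comes from one laboratory's experience with your format. Fill wells to 1.0 mL, seal them, and incubate at 27 °C and about 70% humidity for no more than four days. In a spare well of swollen cells, count the upper liquid just after stopping and again after resuspension. The counts should agree.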